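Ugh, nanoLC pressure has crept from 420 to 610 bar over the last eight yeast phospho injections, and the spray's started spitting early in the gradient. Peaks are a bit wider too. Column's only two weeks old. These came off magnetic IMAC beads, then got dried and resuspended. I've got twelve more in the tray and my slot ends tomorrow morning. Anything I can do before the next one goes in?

Pause the queue, because my best bet is that IMAC beads have carried over and are blocking the trap or column inlet. Transfer the remaining twelve to low-bind tubes, put them on the magnet for two minutes, then spin at about 16,000 g for ten minutes. Move the supernatant to fresh vials, leaving a few microlitres behind, and raise the needle slightly if volume allows. A brown speck would confirm beads, though fines can be invisible.

While they spin, find the restriction. Let the pressure fall before opening any fittings, then compare readings at the same flow and solvent composition as you remove the emitter (if separate), column and trap in turn. The column normally supplies most of the pressure, so look for the extra 190 bar.

If it's the trap or inline filter, replace it. If it's the column, backflush at low flow to waste only if the manufacturer allows it, or trim a few millimetres from the inlet if it's a cuttable packed capillary. Never backflush a column without an inlet frit, and don't expect solvent washes to dissolve beads.

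A large drop on removing the emitter points to the next suspect, a partly blocked tip, which would also explain the spitting. Swap it, and remake the connection carefully, since a gap broadens peaks. Less likely is precipitated sample residue, which may clear with 20 to 30 minutes of 80% acetonitrile and 0.1% formic acid. If you didn't desalt after elution, C18 StageTips will remove both salts and particles, at the cost of some hydrophilic phosphopeptides.

Run a short standard, then watch one cleaned sample before leaving the queue overnight. If pressure and peak width haven't recovered after an hour's work, fit a spare column and note where the change falls in the run order. Without a spare, freeze the samples at minus 80 and rebook rather than risk an overpressure stop mid-injection.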